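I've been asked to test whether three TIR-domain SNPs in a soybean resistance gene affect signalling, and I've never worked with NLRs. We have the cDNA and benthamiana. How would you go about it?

I'd compare cell death after agroinfiltration, first establishing that the reference allele triggers it.

1. Clone the TIR domain, with about 20 to 40 downstream residues, under 35S with a C-terminal YFP tag. Make each variant and a negative control with the catalytic glutamate changed to alanine.
2. Infiltrate four- to five-week-old plants at OD600 0.4, comparing constructs on the same ten or so leaves.
3. Score blind on days two to five, and blot samples taken before collapse to check accumulation.
4. Repeat at OD600 0.1 and 0.03, since overexpression can hide partial defects.

Also test full-length protein with its effector, or an autoactivating MHD motif mutation, and rely on this if the reference fragment is silent. Reduced death in either format with normal accumulation suggests impairment, since overexpressed full-length receptors can mask TIR defects. The fragment might flag changes the plant tolerates, so confirm differences in the full-length receptor in soybean, ideally in hairy roots under its native promoter.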